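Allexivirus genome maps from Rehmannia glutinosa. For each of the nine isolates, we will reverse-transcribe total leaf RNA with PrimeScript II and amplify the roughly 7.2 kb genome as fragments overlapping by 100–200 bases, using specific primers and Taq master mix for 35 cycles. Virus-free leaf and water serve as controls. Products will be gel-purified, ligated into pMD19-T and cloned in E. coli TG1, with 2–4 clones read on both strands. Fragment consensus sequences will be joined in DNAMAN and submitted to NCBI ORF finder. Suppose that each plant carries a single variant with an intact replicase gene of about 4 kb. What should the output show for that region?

ORF finder reports stretches running from a start codon to the next in-frame stop. The allexivirus replicase is the first and largest gene on the positive strand, following a short 5′ untranslated region, so an accurate sequence will show it as one long frame.

The gene will probably span several fragments, which raises the question of whether joining them could break that frame. This would require a base to be gained or lost at a junction, or incompatible sequences to be merged. Here, neighbouring fragments share 100–200 bases, far more than is needed to fix their alignment in a genome this small. Each plant also carries one variant, so the overlaps should match once vector and primer sequences are trimmed. There is no real ambiguity for the assembly to get wrong.

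The sequences going into the joins should also be sound. Reverse transcription and 35 cycles with Taq may leave very roughly one error per kilobase in an individual clone, but most are substitutions, and only about one random substitution in 25 creates a stop. Different clones rarely share an error, so it is outvoted among three or four clones, or appears as a disagreement between two that another clone resolves. Reading both strands deals with base-calling mistakes.

**Expected output.** Each of the nine isolates should show a single, uninterrupted replicase ORF of about 4 kb on the plus strand, beginning near the 5′ end and running through every fragment junction to its natural stop codon. It will be the longest ORF listed, encoding roughly 1,300–1,350 amino acids, or about 150 kDa. Short incidental ORFs will appear in other frames, as they do in any sequence of this length. The translated product should contain the methyltransferase, helicase and RNA-dependent RNA polymerase domains, in that order.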